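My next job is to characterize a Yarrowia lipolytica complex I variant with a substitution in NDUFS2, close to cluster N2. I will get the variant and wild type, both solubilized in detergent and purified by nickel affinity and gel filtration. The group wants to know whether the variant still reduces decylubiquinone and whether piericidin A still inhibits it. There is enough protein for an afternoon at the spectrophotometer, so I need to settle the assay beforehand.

The obvious move is to add NADH, record the slope, and repeat with piericidin. But that could give me a convincing wrong answer. Yarrowia's alternative NADH dehydrogenase, NDH2, can come through both columns with complex I. It oxidizes NADH and is largely insensitive to piericidin, so an inactive variant carrying it looks active and resistant. Carryover varies widely between preparations, which means that a well-behaved wild type will not vouch for my variant. It also occurs in samples that look homogeneous on native gels.

The choice that matters most is the donor. Complex I oxidizes deamino-NADH (dNADH), while NDH2 uses it poorly, so switching largely removes the false rate. My steps will be these.

1. I will prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone, and hold it at 32 °C.
2. I will add enzyme to 0.5 µg/mL, setting up both variant and wild type with and without 1 µM piericidin A.
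3. I will start each reaction with 200 µM dNADH and follow absorbance at 340 nm minus absorbance at 380 nm.
4. I will divide the decrease per minute by 4.81 mM⁻¹ cm⁻¹ and the path length to get mM per minute. Dividing by 0.0005 mg/mL then gives µmol per minute per mg.
5. I will compare the variant with inhibited wild type, because a small background remains even with dNADH.

A variant rate at that background means no detectable quinone reductase activity. A higher rate that piericidin brings down to background means active, sensitive enzyme. Only a dNADH rate that stays above inhibited wild type with piericidin present would send me looking into true resistance or side reactions at the flavin.

I will order dNADH today and base the report on those four conditions, with inhibited wild type as the baseline.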